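A pharmacologist would naturally assume that a sensor for the signalling protein Gs reports Gs alone. Yet two such sensors also respond when its relatives, Gq/11, are activated. With receptors that engage both, Gs activity is overstated unless the relatives are blocked. A reputation for specificity covers only the alternatives that someone has examined.

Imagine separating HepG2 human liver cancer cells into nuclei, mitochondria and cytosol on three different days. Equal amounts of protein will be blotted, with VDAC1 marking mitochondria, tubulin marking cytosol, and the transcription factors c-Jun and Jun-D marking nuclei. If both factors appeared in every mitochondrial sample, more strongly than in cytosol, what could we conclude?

Once more, a signal is being assigned to a single origin, so any other contribution will swell the estimate. The two factors are our sensors, nuclei are Gs, and mitochondria are the overlooked relatives. We might declare three sound preparations dirty, reassured by their agreement.

In fact, we could conclude nothing about purity. Both proteins live in HepG2 mitochondria too, and appear even in clean fractions. Unlike the pharmacologist, we cannot simply block the second contribution, and there is no established share to subtract.

The answer is to change markers. Blot 15–20 µg of each fraction for histone H3, which packages nuclear DNA, and make sure the nuclear lane is strong. Little or no mitochondrial H3 on a long exposure passes the test. Only a clear H3 band calls for gentler homogenization or another low-speed spin.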